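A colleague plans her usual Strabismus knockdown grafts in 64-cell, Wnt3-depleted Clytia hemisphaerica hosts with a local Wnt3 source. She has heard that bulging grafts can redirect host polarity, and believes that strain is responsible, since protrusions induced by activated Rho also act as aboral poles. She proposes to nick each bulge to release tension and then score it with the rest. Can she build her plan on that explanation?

The effect is real, but its explanation is too uncertain to support this plan. Protruding grafts do act as aboral poles without a candidate knockdown. Strain or altered adhesion is the likely cause, yet biochemical signals from the healing border could also be responsible, and releasing tension might leave the cause in place.

The Rho observation does not settle it. Those protrusions act only locally, the embryos have neither the surgery nor the manipulated Wnt signalling, and Rho is itself part of the polarity pathway.

Screening by shape is the better first move, and it does not require knowing the mechanism. She should add controls missing only the Strabismus morpholino, and examine cortical actin side views of uncompressed embryos before reading polarity. She should report protrusions for each treatment and exclude them, allowing for a loss of very roughly a third. The knockdown should reverse aboral neighbours while sparing oral and lateral ones, though only away from the Wnt3 source.

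She should drop the nicking step and compare flush knockdown and control grafts far from that source.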